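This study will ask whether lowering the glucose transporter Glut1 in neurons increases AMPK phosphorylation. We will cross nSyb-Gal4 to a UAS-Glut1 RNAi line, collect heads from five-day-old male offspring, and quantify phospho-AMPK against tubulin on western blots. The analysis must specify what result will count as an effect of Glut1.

Comparing the knockdown with driver-only flies is customary, but it would credit Glut1 with a rise that needs no target. In male heads, nSyb-Gal4 driving even a hairpin that matches no fly gene roughly doubles phospho-AMPK.

We will therefore cross the same driver to a background-matched non-targeting hairpin and run those heads on every gel. Our primary measure will be phospho-AMPK/tubulin in the knockdown divided by that in this control. Similar levels will leave Glut1's role unresolved. We will attribute an increase to Glut1 only if the knockdown clearly exceeds the driven control.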